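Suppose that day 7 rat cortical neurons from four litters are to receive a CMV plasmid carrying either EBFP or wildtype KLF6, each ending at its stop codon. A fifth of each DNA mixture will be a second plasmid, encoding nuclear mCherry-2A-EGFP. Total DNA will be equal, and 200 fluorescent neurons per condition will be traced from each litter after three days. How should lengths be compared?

DNA load can affect growth, but it is the same in both groups. A less familiar issue is the use of a linker to make two proteins from one reading frame. This can change the amount or activity of a product, so that even sound statistics understate what a gene does. KLF6-2A-mCherry, for example, can lose most of its growth effect, although the related VP16-KLF7 works in that format.

The mechanism is unknown, but the penalty belongs to a construct in which KLF6 is itself linked. Here the 2A joins two markers. KLF6 is made untagged from another plasmid, supplied at four parts to one of reporter, just as it should be.

The ordinary analysis therefore applies. Average the lengths for each condition within each litter, compare the four pairs of means, and report the KLF6 effect with its confidence interval.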